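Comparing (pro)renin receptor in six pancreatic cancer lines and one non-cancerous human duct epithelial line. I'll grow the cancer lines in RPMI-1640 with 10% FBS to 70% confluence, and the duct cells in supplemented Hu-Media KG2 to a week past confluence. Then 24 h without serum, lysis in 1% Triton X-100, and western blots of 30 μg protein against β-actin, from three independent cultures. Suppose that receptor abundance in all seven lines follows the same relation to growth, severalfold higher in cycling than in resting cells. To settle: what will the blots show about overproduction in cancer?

A western band reports the amount of extractable receptor in 30 μg of protein at the moment of harvest. Actin checks loading, but it cannot distinguish receptor raised by malignancy from receptor raised by proliferation. Here the cancer cells are harvested from growing cultures at 70% confluence, whereas the duct cells have had a week past confluence to become contact-inhibited. Cancer status and growth state therefore change together.

The 24 hours without serum might seem to equalise them, but it would have to arrest the cancer cells and also allow their existing receptor to fall to resting levels. Pancreatic cancer lines commonly carry activated KRAS and lack functional p16 and p53, so many keep cycling through a day of starvation. The gap might narrow, but it is unlikely to close.

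A single reference line in its own medium could also be an unusually low expresser. However, the stated premise gives all seven lines the same relation between receptor and growth, which excludes an intrinsically low baseline. Another duct line grown past confluence would simply reproduce the difference. With no cancer-specific overproduction at all, the expected result is still six strong bands and one weak band, with even actin, in all three cultures.

The blots will therefore most likely show up to severalfold more receptor in the cancer lines, but this will reflect cycling versus resting cells and will not demonstrate overproduction due to cancer. The duct cells should be harvested while subconfluent and dividing, with growth state checked in every line by EdU incorporation at harvest. Because starvation may arrest duct cells more readily, the comparison should include unstarved cultures, ideally across several densities. Under the stated supposition, the apparent excess will largely disappear at matched proliferation.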